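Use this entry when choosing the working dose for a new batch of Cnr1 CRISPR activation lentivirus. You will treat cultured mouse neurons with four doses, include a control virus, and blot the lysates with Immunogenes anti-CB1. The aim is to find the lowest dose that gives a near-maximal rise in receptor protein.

Most people would plot the strongest band (33 kDa), but it barely responds, whereas the faint 45 kDa band rises about two- to fivefold.

1. Establish each band's linear range with twofold dilutions, because saturation hides increases.
2. Divide each band by actin, then by its own control mean, so that neither masks the other.
3. Record both dose curves and check which rises, since results vary between labs.
4. If neither rises, try another antibody. Otherwise, choose the lowest dose near the responding band's plateau.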